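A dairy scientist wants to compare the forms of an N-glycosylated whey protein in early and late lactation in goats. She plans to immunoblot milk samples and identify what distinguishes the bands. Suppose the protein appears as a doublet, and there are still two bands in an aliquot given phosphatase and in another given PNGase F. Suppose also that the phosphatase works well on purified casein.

**1. Could she conclude that phosphate does not explain the doublet?**

No. A doublet of an N-glycoprotein overexpressed in cultured human cells can persist through each digest and still collapse when the enzymes are combined. That behavior is untested for her milk protein, so she should regard the single digests as inconclusive, without counting on a collapse.

**2. Why doesn't the casein settle the matter?**

It establishes activity on casein only. On her target, glycans might mask the effect, or the phosphatase might need the denaturation and buffers that come with PNGase F treatment.

**3. What should she run?**

She needs four aliquots: untreated, each enzyme singly, and both, with PNGase F first. All get protease inhibitors and matching denaturation and buffers. On a gel resolving the deglycosylated forms, two bands after PNGase F but one after both would suggest phosphorylation. She should then repeat the double digest with orthovanadate, which should preserve the pair, and on that result record phosphate as the likely difference.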